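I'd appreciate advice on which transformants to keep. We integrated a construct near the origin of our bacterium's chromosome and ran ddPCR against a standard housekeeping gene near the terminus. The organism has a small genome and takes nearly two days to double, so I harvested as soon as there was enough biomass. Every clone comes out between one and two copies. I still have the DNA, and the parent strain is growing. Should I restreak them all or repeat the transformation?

Your construct and reference sit at opposite ends of the replication path, and the cells were probably still growing. Unfinished chromosomes then contain more construct than reference, even with one insertion. Slow doubling is no protection, because replication can occupy much of a long cycle. Ratios around 1.5 are plausible for correct clones, so keep them while you do the following.

1. Rerun your DNA against a single-copy gene within 10 kb of the construct, outside the homology arms and absent from the vector. Compute λ = −ln(fraction of negative droplets) per channel. Copy number is λ_construct/λ_neighbor.
2. Harvest several parent cultures at the same stage. Their native-site/neighbor ratios define what one copy looks like.
3. Measure neighbor/housekeeping in the parent and the clones. The effect is documented in few slow growers, so measure it instead of estimating it from another species' forks. Simply using older cultures may not remove it.

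If construct/neighbor is near 1 and neighbor/housekeeping is similarly raised in both strains, one copy is supported. Confirm by sequencing the locus. If construct/neighbor stays above baseline, look for vector backbone or a second insertion.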